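A dark patch in fluorescent gelatin usually marks where a cancer cell has digested it. Yet glioblastoma cells depleted of the kinase Pyk2 can rip the coating away, probably by pulling harder, and the holes get counted as digestion. Whenever force moves the thing being scored, the score can describe another process.

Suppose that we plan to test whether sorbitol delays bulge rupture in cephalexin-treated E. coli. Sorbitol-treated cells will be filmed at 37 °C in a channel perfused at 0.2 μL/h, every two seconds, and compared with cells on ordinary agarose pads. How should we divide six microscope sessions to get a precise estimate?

Before allocating replicates, notice that a delicately attached object meets a force in only one group. If it comes loose, every replicate inherits the error. Here the bulge corresponds to the gelatin, and flow to the pulling cell. Attached bulges enlarge until they burst, whereas detached ones stop growing and persist. This is probably part of why gentle perfusion alone can lengthen lifetimes, so sorbitol would receive too much credit.

Spend all six sessions in the channel, each with a sorbitol run and a flow-only control matched for rate, drug and medium switch. Score detachment as its own outcome whenever a gap opens or a bulge moves independently. Report its frequency, and show lifetimes with and without those bulges. Use the spread from the first sessions to decide how many cells you need.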